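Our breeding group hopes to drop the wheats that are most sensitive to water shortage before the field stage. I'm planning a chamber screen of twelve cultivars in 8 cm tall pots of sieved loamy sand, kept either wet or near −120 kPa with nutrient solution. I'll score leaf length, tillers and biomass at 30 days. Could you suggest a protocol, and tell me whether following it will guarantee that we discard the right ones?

The most important change is to measure how hard the soil gets. Drying into your range can roughly triple the penetration resistance of loamy sand, however lightly it is packed. Wheat facing similar resistance grows shorter leaves and fewer tillers despite abundant water and nitrate, and cultivars differ in how much. Discarding the most stunted could mean selecting on the wrong trait.

1. Supply nutrients equally, separately from watering, or the dry pots will get less nitrate. Water by weight so that all cultivars dry at one rate.

2. Set up sacrificial pots with the same packing and plants. When the roots have dried them to target, insert a 2 mm, 30° cone penetrometer to 50 mm, and do likewise in wet ones. If resistance is low and much the same, proceed without hardening controls.

3. If it is plainly higher, present it together with matric potential and leave the cause unnamed. A resistance of 0.75 MPa is enough to stunt wheat, and lesser rises may be too.

4. To score response to hard soil, transplant the twelve into sand columns standing in nutrient solution, over a water table 30 cm down. Immediately load a 14 cm surface disc with 17 kg, giving controls foam dummies. Expect about 0.75 and 0.2 MPa respectively. Compare stressed-to-control ratios between columns and pots, trait by trait.

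5. To pursue the cause, try treatments that change soil strength and matric potential independently.

Is this guaranteed to pick the right cultivars? No. The penetrometer reveals hardening without showing what limits growth. The columns are workable, but aren't proven to improve selection and cannot say what fraction of dry-pot stunting is mechanical. Cultivar differences in tillering and biomass sensitivity under load don't transfer to drying, either. Step 5 is only the sensible place to start.

The description "sensitive to soil drying" holds whichever stress dominates. Use that, and discard nothing on the grounds of water shortage until hardening is shown to be unlikely or has been separated out.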